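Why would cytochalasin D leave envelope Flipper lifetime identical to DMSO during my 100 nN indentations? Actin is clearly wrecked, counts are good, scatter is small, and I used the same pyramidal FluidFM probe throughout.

My best bet is that the pyramidal probe is masking the actin contribution. Its broad tip loads the envelope and surrounding ER directly and often punctures the nucleus at 100 nN, so that deformation can dominate with or without actin. Repeat both treatments with a sharpened cylindrical probe of similar stiffness (1 µm aperture, 50° bevel), which loads the cell more locally. If masking is the cause, cytochalasin should then read higher than DMSO. Compare frames taken during the hold, since withdrawing a pyramid can raise the lifetime again.

Check your force curves for sudden drops and compare indentation depths. Then try a series at roughly 5, 10, 25, 50 and 100 nN on fresh cells, ideally also with a bead or blunt probe. Separation only at lower loads would mean that 100 nN was masking the actin contribution.

The other candidate is spatial or temporal averaging. A local change disappears in a whole-envelope mask, which also includes adjacent ER, and a brief one disappears in a long frame. Reanalyse within 1 to 2 µm of the tip, using each cell's change from its own baseline, and split the hold into early and late photons. Do this first, since it needs no new cells.

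If neither group changes from baseline, check the readout by diluting the medium 1:1 with water, which should swell the nuclei and shift the lifetime. If both respond equally across forces with the cylinder too, accept the result and report the difference with its confidence interval across independent days. Lamin A/C knockdown would be my next perturbation.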